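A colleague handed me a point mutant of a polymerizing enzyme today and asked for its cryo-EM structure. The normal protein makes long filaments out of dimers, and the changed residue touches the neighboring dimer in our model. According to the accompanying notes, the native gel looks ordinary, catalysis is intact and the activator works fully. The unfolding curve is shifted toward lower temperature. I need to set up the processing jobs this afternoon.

An altered contact plus earlier unfolding matters more to me than those three reassuring assays. Lone dimers may catalyze and be activated perfectly well, and gel oligomers needn't mean filaments on a grid. I could get almost nothing but dimers, and a tracer would skip them.

So I'll queue dimer-sized blob picking first, with a box 1.5–2 times the longest axis, a larger pick for pairs and no helical symmetry. These warnings are only suggestive, so I'll check the micrographs against identically frozen wild type and add tracing if I see filaments.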